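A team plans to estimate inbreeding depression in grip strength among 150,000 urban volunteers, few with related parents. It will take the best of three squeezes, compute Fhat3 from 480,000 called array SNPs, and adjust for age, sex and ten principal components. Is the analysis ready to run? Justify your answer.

Model answer: The explanatory variable only approximates the causal one. Random error in an explanatory variable biases its coefficient towards zero, and a large sample merely makes the biased value precise.

Fhat3, also called F_UNI, includes chance homozygosity at common SNPs, whereas the variants responsible are probably mostly rare. With so little real inbreeding among the volunteers, that error may dominate, and the team could badly understate the loss of strength.

It should use F_ROH, because long homozygous runs also capture untyped rare variants. After removing SNPs below 5% minor allele frequency, and SNPs or people with over 3% missingness, it should sum each person's runs over 1.5 Mb and divide by 3,000 Mb. As the literature is divided, it should test for the predicted shrinkage: if Fhat3 has twice the variance of F_ROH, its slope should be about half as steep.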